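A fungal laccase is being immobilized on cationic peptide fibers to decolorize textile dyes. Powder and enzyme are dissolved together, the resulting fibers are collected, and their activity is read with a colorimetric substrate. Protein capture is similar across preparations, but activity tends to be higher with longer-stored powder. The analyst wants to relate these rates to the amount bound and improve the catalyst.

Write pellet activity as A = sBf, where s is free-enzyme specific activity, B is bound mass, and f is the fraction of activity retained. With s and B fixed, differences arise through f, which capture measurements miss.

Monomer equals total peptide minus assembled peptide. If monomer inhibits while fibers do not, assembly during storage raises f. Maximizing f therefore means minimizing monomer exposure: assemble without enzyme for three days, ultracentrifuge, discard the supernatant, resuspend in fresh buffer, and then add laccase.

This premise is unproven for laccase, so first compare enzyme alone against enzyme with matched concentrations of fresh peptide or isolated fibers.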